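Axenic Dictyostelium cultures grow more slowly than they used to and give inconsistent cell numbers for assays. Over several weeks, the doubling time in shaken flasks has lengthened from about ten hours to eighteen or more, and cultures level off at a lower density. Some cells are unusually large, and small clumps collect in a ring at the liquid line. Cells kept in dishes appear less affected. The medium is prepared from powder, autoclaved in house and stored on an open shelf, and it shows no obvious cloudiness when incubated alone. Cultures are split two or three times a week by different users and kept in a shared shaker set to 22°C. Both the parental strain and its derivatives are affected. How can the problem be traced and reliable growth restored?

The best bet is that the lines have deteriorated through prolonged passage and occasional overgrowth. Thaw an early stock, but check the shaker and medium too, since either could affect every strain.

- Keep cultures below about 4 million cells per ml, split by count with a shared log, and replace them monthly.
- Shakers can run warmer than their displays, and growth suffers above about 25°C. Log the temperature in a flask of water for 48 hours.
- Large cells suggest failed cytokinesis in suspension, while the ring suggests stranding on the glass. Use about 180 rpm and detergent-free flasks filled to one fifth. DAPI will show whether the cells are multinucleate.
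- Medium deteriorates with light and excess autoclaving, and peptone lots vary. Add sterile glucose after autoclaving and store bottles cool and dark.

To separate these, grow current and freshly recovered parental cells in both current medium and a fresh batch from another lot. Seed at 200,000 per ml and count twice daily for three days. Slow growth that follows the cells or medium identifies the cause. If all four are slow, repeat in another shaker.

Clear medium does not exclude contaminated cultures, so inspect them by phase contrast and plate some on nutrient agar. Resume assays once doubling is back to 8 to 12 hours, and rethaw the derivatives too.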